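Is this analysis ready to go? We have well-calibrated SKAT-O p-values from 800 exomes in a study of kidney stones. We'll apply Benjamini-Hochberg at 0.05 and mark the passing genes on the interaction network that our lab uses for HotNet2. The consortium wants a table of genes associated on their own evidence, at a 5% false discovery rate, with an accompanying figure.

**Best answer:** A strict screen followed by a network looks familiar. Accepting only clear cases misleads when they are then taken to represent all cases, as when motor speeds are averaged only from beads tracing neat circles, leaving out real rotors with blurry tracks.

That would apply if you were using HotNet2 to discover a module. It can't recover modest genes left unheated, so you would supply those with q < 0.5, or the top 20 if fewer passed.

But your table claims only that each gene is supported individually, and the network is just its backdrop. Controlling false discoveries among calibrated tests is exactly what Benjamini-Hochberg is for, and a looser list would break the consortium's specification. Keep 0.05, tabulate whatever passes, and draw the figure.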